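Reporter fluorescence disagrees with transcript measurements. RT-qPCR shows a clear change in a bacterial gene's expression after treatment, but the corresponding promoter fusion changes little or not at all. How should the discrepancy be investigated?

First suspect that the reporter is hiding the change. Stable GFP masks repression and brief pulses, and a weak signal disappears into autofluorescence. Run a time course with a promoterless control, comparing fluorescence production rate per OD, and measure both reporter and native transcripts in the same samples. Include no-RT controls and two reference genes unaffected by treatment.

If both transcripts change, the problem lies in translation, maturation or protein persistence. Check whether treatment affects a constitutive reporter, and try a faster-maturing or destabilized protein. For single-copy fusions in E. coli or Salmonella, start with the mild ASV degradation tag, since faster tags can erase the signal. This varies by construct, so check against an untagged version.

If only the native transcript changes, the fusion may lack regulatory sequence, or plasmid copies may be titrating a regulator, so try a longer fragment in single copy. Should that also stay flat, test for altered mRNA stability with a rifampicin chase.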